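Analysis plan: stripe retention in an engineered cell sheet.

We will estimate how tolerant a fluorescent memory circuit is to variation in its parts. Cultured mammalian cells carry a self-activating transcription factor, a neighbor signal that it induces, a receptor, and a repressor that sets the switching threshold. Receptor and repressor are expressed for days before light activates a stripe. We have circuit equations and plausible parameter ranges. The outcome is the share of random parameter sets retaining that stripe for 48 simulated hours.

The usual first attempt would seed the stripe and zero all other variables. Here that removes a repressor the cells already carry. Leaky activator could flip unlit cells before repression develops, making sound designs look defective.

We will therefore calculate the dark background anew for each parameter set. With activator and neighbor signal off, we will set the receptor and repressor derivatives to zero. For an unregulated gene, mRNA equals transcription rate divided by mRNA decay constant, and protein equals mRNA times translation constant divided by protein decay constant. Coupled equations will go to a root finder with multiple guesses. All cells will receive these levels before the stripe is seeded. The induced signal will begin at zero.

We will also compare steady levels with switching thresholds to flag designs that should retain a stripe but fail dynamically. Both initializations will be run on one shared sample and reported together. A several-fold difference is possible, although evidence beyond fly segmentation modeling is thin. The calculated background is approximate and starts closer to the target.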